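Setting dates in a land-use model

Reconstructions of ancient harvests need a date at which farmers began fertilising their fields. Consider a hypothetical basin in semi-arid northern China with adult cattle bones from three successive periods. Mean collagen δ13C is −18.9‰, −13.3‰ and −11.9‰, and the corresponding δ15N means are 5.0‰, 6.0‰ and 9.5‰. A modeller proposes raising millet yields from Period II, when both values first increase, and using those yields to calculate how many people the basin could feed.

The population estimate is only as good as that date, and the first joint rise may have nothing to do with farming. Wild C4 herbs in such country stand, on average, about 2.3‰ above coexisting C3 herbs in δ15N. A shift in grazing can therefore imitate the arrival of manured millet. Remove this contribution before choosing a period.

1. **Choose the natural offset, D.** Take C4 minus C3 δ15N within unmanured localities, weighting species by dietary importance. Sample generously, since one species can vary by several per mil across a region. Without local values, adopt 2.3‰ and a species range of 1–5‰.

2. **Convert carbon to diet.** With assumed collagen endpoints of −21‰ and −7‰, f = (δ13C + 21)/14. The three C4 fractions are 0.15, 0.55 and 0.65. Where C4 forage has r times the nitrogen concentration of C3 forage, substitute rf/(rf + 1 − f). Here we take r as 1.

3. **Predict the unmanaged rise.** Trophic enrichment is shared by comparable cattle, so the prediction is D times the increase in f over Period I. This gives 0.92‰ for Period II and 1.15‰ for Period III.

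4. **Subtract and assess.** The observed rises of 1.0‰ and 4.5‰ leave about 0.1‰ and 3.4‰. Obtain intervals by repeatedly drawing plausible values of D, the diets and the means. Period III retains 2.0‰ even at D = 5‰. Run zero and negative offsets too, under which Period II keeps at least its original 1.0‰.

5. **Pass the result to the model.** Wild forage is enough for Period II, so it offers no firm basis for higher yields, though crop feeding is not excluded. Period III is a candidate for manuring, subject to checks on aridity, dung-enriched pasture and physiology.

Published evidence is mixed, and the offset can shrink or reverse in other vegetation. Before fixing the date, confirm D by regressing contemporary wild herbivores' δ15N on their C4 fraction, and examine charred grain from each period.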